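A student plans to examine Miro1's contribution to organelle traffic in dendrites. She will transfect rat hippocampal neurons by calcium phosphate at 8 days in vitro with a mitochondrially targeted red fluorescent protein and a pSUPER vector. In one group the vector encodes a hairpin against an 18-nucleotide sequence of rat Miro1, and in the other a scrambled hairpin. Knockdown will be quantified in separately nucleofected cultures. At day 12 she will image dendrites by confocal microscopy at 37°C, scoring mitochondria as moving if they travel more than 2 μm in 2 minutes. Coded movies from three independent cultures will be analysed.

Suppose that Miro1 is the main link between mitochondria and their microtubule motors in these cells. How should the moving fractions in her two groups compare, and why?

Hairpin vectors such as pSUPER were developed in dividing cell lines. They rely on an active H1 promoter, working RNA interference machinery and loss of existing protein. Neurons have the first two, but cannot dilute Miro1 by division, so depletion depends on turnover. Miro1 would need a half-life approaching a week to escape substantial loss over four days. Partial depletion is likelier, and the nucleofected cultures will check this, although they only approximate knockdown in the imaged cells.

The hairpin could also repress partly matching transcripts, which a scrambled sequence does not control for. To overturn the prediction, however, that repression would have to restore movement despite loss of the main motor link, which is improbable. Rescue with hairpin-resistant Miro1 would strengthen the attribution without changing the expectation.

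The Miro1 hairpin group should therefore have a clearly smaller moving fraction than the scrambled group, perhaps half as large as a rough estimate. With less Miro1 on the outer membrane, fewer mitochondria couple through TRAK adaptors to kinesin and dynein, so fewer travel more than 2 μm in 2 minutes in either direction. Residual Miro1 and Miro2 should sustain some movement.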